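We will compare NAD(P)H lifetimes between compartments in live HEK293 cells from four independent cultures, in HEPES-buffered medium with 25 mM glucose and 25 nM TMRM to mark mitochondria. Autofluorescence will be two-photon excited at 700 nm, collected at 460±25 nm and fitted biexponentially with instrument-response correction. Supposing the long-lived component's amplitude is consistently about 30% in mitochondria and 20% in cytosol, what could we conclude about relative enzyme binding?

I picture an NADH molecule in one of these cells. Free in solution, it loses its excitation in roughly 0.4 ns, whereas held in an enzyme it typically lasts a few nanoseconds. The long component's amplitude therefore approximates the bound share of fluorescent molecules, provided I use the normalised pre-exponential amplitude and not the share of photons.

Does the dye change what that molecule experiences? TMRM accumulates in mitochondria during loading, so I wonder about respiratory inhibition or optical interference. But 25 nM is a low, normally non-quenching dose, and its emission near 575 nm lies well outside the 435–485 nm window. Energy transfer from NAD(P)H would need acceptors within a few nanometres, implying millimolar dye, whereas I roughly estimate tenths of a millimolar in the matrix. It would also tend to shorten mitochondrial decays, making it a poor explanation for extra long-lived signal.

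Then I think about the cell leaving the incubator and waiting on the stage. HEPES holds its pH, glucose is plentiful, and a shallow open dish supplies oxygen. Prolonged scanning at 700 nm could injure it, but damage sufficient to create a ten-point gap should show up as drift between frames or loss of TMRM. At ordinary imaging powers I expect the cell to remain healthy, and both compartments are measured at the same moment.

I would conclude that a larger fraction of the reduced NAD(P)H pool is enzyme-bound in mitochondria than in cytosol under these conditions, about 30% against 20%. That is roughly 1.5 times the bound fraction, or bound-to-free ratios of 0.43 and 0.25. I would treat those as approximate, since two components simplify many binding states. They describe NADH and NADPH together, and do not by themselves give absolute bound concentrations, binding affinities or metabolic flux.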